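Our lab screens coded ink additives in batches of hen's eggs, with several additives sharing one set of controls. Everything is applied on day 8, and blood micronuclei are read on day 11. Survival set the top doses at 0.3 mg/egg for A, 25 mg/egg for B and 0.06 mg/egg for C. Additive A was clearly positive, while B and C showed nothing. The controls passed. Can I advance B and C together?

Advance B, but hold C. It combines no response with severe toxicity under 1 mg/egg, so its lethal dose may simply lie below its micronucleus-inducing dose. Shared controls cannot reveal that. Nor does A's response vouch for C, since potencies differ. A itself needs no retest.

Move C to a separate batch treated once on day 9, when the tolerable amount can be about double to tenfold. Do not copy its doses from the screening sheet, because that throws away the benefit. Run a new survival series reaching above 0.6 mg/egg, solubility permitting, and choose the highest level with 40% viability or better.

Use at least three levels up to there, with up to 18 eggs at toxic ones, and give the batch its own solvent and positive controls. Keep the day-11 harvest, read 1,000 erythrocytes from each of six live eggs per group, and evaluate as usual.

Three daily applications are not known to detect more. Keep day 8 for the general screen, since day-9 experience is slight, and confirm any marginal response by repeating it.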